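When a tool reaches only part of its intended population, the cells it misses can make that population seem less important than it is.

Users who trace mouse cortical neurons meet this when small injections fail to label the earliest-born cells projecting to lower brain regions. Treating the unlabelled cells as a different class can make the classes appear to be born in reverse order.

Users who sort fibroblasts soon after a mouse heart attack meet it too. An activation reporter leaves most activated cells dark, probably because fluorescence arrives late, and comparisons with the supposedly resting fraction are weakened. Both errors come from assuming coverage without measuring it.

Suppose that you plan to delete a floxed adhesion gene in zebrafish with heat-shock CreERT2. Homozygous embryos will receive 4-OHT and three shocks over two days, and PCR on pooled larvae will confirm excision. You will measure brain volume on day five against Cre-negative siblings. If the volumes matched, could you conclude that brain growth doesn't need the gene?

A few short treatments are being equated with complete removal, on the strength of a pooled test. Untouched cells can preserve function and hide an effect. Here they correspond to the untraced neurons and dark fibroblasts, except that they could also replace mutant neighbours. You might wrongly dismiss the gene, and better labelling alone wouldn't fix that.

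Our suspicion comes from Cre-gated barcode editing, where three spaced shocks seem hardly better than one, probably because each recombines few cells. Frequent pulses lift editing from about a fifth to four fifths, with longer barcode deletions but no detectable extra mortality. Your locus may differ, so pilot the schedule. Give 35 minutes at 37°C at eight hours, then 10 µM 4-OHT overnight. From 24 hours, hold embryos singly in PCR tubes with 100 µl of drug for 16 cycles of 25 minutes at 37°C and 45 at 28.5°C. Score protein loss cell by cell during brain growth before interpreting a normal volume.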